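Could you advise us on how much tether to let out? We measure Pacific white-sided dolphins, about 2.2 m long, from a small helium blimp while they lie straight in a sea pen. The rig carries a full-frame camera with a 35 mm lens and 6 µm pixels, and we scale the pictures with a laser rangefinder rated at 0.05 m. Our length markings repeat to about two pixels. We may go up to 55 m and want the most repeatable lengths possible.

The usual approach balances image resolution against the rangefinder's rating, which would put you at 18 m. However, that rating omits the rig's tilt and false returns from water, and every percent of height error becomes a percent of length error.

On drones, effective height error can reach 0.3–0.4 m. That figure rests on limited evidence, so measure your blimp's own.

Calibrate the lens, correct the ranges for tilt, and smooth out spurious readings. Photograph a floating 2.2 m pole at 18, 30, 45 and 55 m, repositioning the blimp between repeats. At each height H, calculate the standard deviation of relative length error, CV, and fit:

CV² = (s/H)² + (kpH/(fL))² + c².

Here k is your two-pixel marking error, and p, f and L are pixel pitch, focal length and target length in metres. The fit supplies height error s and residual variation c.

Work near H = √(Lfs/(kp)), within your limit. If s is 0.35 m, that means 47 m. Confirm bias, spread and landmark visibility on a fresh launch.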